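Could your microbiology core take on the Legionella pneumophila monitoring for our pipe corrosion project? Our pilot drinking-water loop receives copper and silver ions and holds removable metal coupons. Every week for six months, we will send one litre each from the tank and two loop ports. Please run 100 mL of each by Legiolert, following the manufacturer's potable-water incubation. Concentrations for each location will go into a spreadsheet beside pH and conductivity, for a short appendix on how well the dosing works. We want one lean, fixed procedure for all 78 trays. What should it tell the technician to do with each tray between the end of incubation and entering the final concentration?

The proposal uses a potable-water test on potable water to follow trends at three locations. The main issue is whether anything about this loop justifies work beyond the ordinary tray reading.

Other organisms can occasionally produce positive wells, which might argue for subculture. Would such errors average out over 78 trays? They might if they arose independently, but these trays are 26 repeats from each of three fixed points. Potable water is not sterile, and each port can develop its own biofilm. A resident able to grow in the medium would bias that location upward for as long as it stayed, which is exactly the pattern that would be read as poor disinfection.

Dilution would merely count the same organism more precisely, and controls would show only that the reagents behave. Confirming one site or the opening weeks would leave other sites and later colonisation unexamined. The likelihood of interference here is unknown, so the saving in labour should come from testing a few wells per tray.

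Tell the technician to count large and small positive wells and, before discarding any positive tray, withdraw a random handful under BSL-2 containment for species-specific PCR. Finalise the MPN per 100 mL only when these confirm L. pneumophila, noting the number tested. Where any fail, test the other positives and use only confirmed wells in the table. Untested counts remain presumptive.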